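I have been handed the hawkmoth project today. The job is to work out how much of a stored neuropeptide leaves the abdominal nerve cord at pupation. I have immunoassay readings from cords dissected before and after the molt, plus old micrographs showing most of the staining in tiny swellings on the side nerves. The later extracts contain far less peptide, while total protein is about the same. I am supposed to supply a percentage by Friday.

First I need to know whether those swellings reached the tubes. If side nerves snap more readily after molting, I could lose nearly all the peptide without any secretion. Total protein would barely move, so I need a recovery control located in the swellings themselves.

I will score fresh cords before extraction, exclude incomplete ones on anatomy alone, and count exclusions by stage. Only intact cords will go into 1 − (after / before). For the unscored extracts, I will report amounts recovered, flag possible tissue loss, and give no percentage.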